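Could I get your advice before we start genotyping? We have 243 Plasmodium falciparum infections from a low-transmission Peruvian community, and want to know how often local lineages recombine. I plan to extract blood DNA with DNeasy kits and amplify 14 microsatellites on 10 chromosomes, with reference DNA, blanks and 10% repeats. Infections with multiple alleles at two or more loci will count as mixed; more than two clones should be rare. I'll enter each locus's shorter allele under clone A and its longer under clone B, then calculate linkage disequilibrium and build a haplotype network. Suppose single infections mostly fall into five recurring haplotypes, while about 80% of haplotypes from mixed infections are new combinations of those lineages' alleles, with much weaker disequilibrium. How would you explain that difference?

The main concern is how the haplotypes are assembled. A single infection shows directly which alleles share a genome. A mixed infection gives two alleles at each differing locus, and length says nothing about which clone carries which. Unless one clone happens to have the shorter allele everywhere, sorting by size splices the two genomes together.

Suppose two lineages differ at roughly 7 to 10 of the 14 loci, with either equally likely to carry the shorter allele. The chance of correct sorting is then about 1 in 64 to 1 in 512. Even close relatives differing at three loci are sorted correctly only a quarter of the time. The rule can therefore easily produce 80% new combinations without any recombination, while breaking up the associations that define the lineages. Blanks and reference DNA will look fine, and repeats will reproduce the same false haplotypes.

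The competing explanation is real outcrossing, since one mosquito can transmit recombinant siblings together. However, if four fifths of the clones in mixed infections were recombinants, onward transmission should put many into single infections too. The dominance of five recurring haplotypes there argues against this.

The difference is most likely a phasing artefact, with most mixed infections containing two ordinary, intact lineages. Mixed genotypes should be recorded unphased, and disequilibrium and the network calculated from single infections. Each mixture can then be compared with the ten possible pairs of the five lineages. Those that no pair explains merit phasing by peak height where clone proportions are clearly unequal, or by cloning or single-cell genotyping. The best evidence for successful recombination will be confirmed mosaic haplotypes in single infections, and on these results it is probably infrequent.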